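A cell biologist would naturally assume that more resazurin fluorescence means more cells. Yet anti-androgen drugs can brighten hormone-deprived prostate cancer cultures whose numbers are static or falling. Each cell seems to convert more dye, so an inhibitor passes for a stimulant.

Similarly, intestinal organoids that stain brightly with calcein are taken to pump it out poorly. But microbial colonization may increase the enzymes that make the dye fluorescent, brightening organoids without weakening the pump. Both assays rely on a conversion that the treatment may itself alter.

Consider a worked case.

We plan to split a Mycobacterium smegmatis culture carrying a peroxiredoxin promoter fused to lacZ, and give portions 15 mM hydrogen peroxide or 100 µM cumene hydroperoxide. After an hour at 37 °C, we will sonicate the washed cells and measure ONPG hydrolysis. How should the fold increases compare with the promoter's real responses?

The peroxides stand where the drugs and microbes stood, and β-galactosidase performs the conversion. The direction, however, is reversed: oxidants can lower this enzyme's activity, probably by inactivating it or impairing translation. Expect understated induction, with unequal shortfalls that could invert the ranking.

Survival counts, solvent flasks and promoterless vectors won't expose the loss. Take RNA from the same flasks and rank the peroxides by quantitative RT-PCR, using three independent cultures. Believe activity only at doses that neither weaken preformed enzyme during an hour in extract nor reduce an unregulated fusion's activity relative to its lacZ mRNA.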